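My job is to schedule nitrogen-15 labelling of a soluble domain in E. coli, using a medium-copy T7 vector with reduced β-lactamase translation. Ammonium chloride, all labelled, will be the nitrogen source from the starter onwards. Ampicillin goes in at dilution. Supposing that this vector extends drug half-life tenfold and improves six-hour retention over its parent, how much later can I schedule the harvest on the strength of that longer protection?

Dilution by unlabelled nitrogen is the obvious fear, but the starter is labelled too.

What I should question is using one benefit of a change to forecast another. That works if the first drives the second. If they merely have a common origin, the size of one says little about how long the other will last.

I would be treating ampicillin survival as the clock for plasmid loss, although the new vector also demands less enzyme synthesis. In induced T7 cultures, its kind of retention gain can appear in full without any ampicillin. Reduced burden is the likelier cause, albeit unproven. Loss is also only postponed, and most cells may be plasmid-free by the next day. Scaling the run to the half-life could therefore have me feeding expensive isotope to cells that make nothing.

Before attributing anything to protection, I'll pilot both vectors in unlabelled minimal medium, with and without ampicillin and with and without inducer. I'll sample at induction, at three, six and nine hours, and overnight, dividing selective counts by plain-agar counts. I'll try 20 µg/mL plates, confirming that they kill the host and spare carriers. If the gain over the parent is similar without drug, half-life comes out of my scheduling argument. Either way, I'll book the harvest from measured retention and protein yield, without assuming that the yield will rise.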